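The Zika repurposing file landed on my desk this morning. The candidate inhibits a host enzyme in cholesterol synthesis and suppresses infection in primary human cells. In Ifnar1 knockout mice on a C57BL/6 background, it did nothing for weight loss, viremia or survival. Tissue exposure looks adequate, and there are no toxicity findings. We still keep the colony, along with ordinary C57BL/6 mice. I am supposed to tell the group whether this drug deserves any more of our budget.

I will recommend testing the drug in primary cells from both knockout and wild-type mice before we decide. The knockouts cannot respond to type I interferon. A drug aimed at lipid metabolism could still need that response, in which case these animals might show no benefit at any exposure. Repeating the mouse experiment would preserve the same blind spot.

My plan has six steps.

1. I will prepare bone marrow-derived macrophages from both lines, establish nontoxic concentrations, and compare drug with vehicle using the same inoculum and timing. I need both viral RNA and infectious titer.
2. For each line, I will calculate log10(vehicle titer / treated titer). Each needs its own baseline because knockout cells may grow much more virus. I will test the genotype-by-treatment interaction and check that wild-type vehicle titers sit well above the detection limit.
3. Inhibition confined to wild-type cells will make the mouse result inconclusive. Inhibition in both will strengthen the case for stopping, given our exposure data. Inhibition in neither will point to an effect restricted to certain cell types.
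4. If the lines differ, I will verify that their backgrounds really match, or block the receptor in wild-type cells to see whether activity disappears.
5. I will then pursue efficacy where interferon signaling works, starting with more human donors. Protection against another virus in normal mice would support the regimen without establishing Zika efficacy.
6. I will try reversing the effect by restoring the depleted metabolite, with a metabolite-only group to reveal any effect of its own.

The evidence behind this concern is limited, and I do not know that it applies to our drug. The first comparison is how I find out. Even a favorable pattern earns only the label "unresolved in vivo," and it would not excuse toxicity or significantly worse disease.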